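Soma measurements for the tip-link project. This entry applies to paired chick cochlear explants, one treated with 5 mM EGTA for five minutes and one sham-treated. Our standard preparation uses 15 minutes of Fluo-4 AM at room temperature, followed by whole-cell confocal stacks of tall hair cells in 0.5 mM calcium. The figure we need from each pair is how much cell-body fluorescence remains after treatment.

1. View cells lengthwise and locate the apical puncta. These stay bright without transduction, apparently because organelles trap dye even under our loading conditions.
2. Box only the lower half of the soma, ending just inside the base, because including puncta masks the cytosolic decrease.
3. Inspect both explants, since trapping is inferred and its extent may vary. If puncta enter the boxes, lower every top edge alike.
4. Divide mean box intensity by the sham mean to obtain the fraction remaining. Expect about one half once tip links are broken.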